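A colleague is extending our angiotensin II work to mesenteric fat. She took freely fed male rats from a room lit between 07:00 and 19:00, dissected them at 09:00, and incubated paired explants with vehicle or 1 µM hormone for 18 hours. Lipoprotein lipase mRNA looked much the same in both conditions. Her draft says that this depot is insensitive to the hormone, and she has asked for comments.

Flat results like these can arise when fat leaves the animal in an unresponsive state, which overnight culture does not necessarily erase. In fed male rats, perirenal fat shows suppression if removed halfway through the light period or at its end, but not if removed at lights-on or in the middle of the night. The pattern follows phospholipase C β4, the protein that carries the inhibitory signal. A night of eating therefore does not guarantee a response, and her collection, two hours after lights-on, falls at an untested time close to an unresponsive one.

Before calling the depot insensitive, she should repeat the dissection at 13:00 with chow available until euthanasia. The evidence for that hour is modest and may not extend to mesenteric fat, so she should add a 07:00 group and culture each rat's perirenal fat separately as a positive control. For each depot, she should subtract reference-gene Ct from lipase Ct, take treated minus vehicle, and compare those differences between collection times. Any negative conclusion should state the hours sampled.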